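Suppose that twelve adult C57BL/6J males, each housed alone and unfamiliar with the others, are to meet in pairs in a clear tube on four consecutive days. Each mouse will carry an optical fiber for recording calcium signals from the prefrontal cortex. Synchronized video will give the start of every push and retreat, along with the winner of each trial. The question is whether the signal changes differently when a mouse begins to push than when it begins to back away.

The right analysis depends on what the labels describe. When singly housed males of this strain meet as strangers only in the tube, their ranks remain unstable over about a week, and winners often reverse. The evidence is limited and varies among laboratories, so anyone comparing dominant with subordinate animals should first check that their own groups keep the same order for at least four round robins.

Here, however, the labels are acts seen on video. A push on Monday remains a push even if the same mouse loses on Tuesday. The comparison needs no lasting hierarchy, and ordinary event-aligned analysis is appropriate.

Define pushes and retreats in advance, and mark their onsets without viewing the calcium traces. Extract the same window around each onset, correct for motion artifacts, and subtract the pre-event baseline. Average each type of event within each mouse, then compare the two types within animals, since repeated events from one mouse are not independent subjects.

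Proceed with the four days of recording, and report the results as activity associated with pushing and retreating.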